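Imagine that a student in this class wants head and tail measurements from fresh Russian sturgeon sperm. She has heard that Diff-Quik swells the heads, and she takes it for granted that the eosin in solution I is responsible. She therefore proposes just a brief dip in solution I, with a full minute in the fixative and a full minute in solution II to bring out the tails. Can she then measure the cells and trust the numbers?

She cannot trust them on that reasoning. We know that time in these solutions swells the heads, but we don't know which ingredient is responsible. Plain eosin does swell unfixed cells at two minutes, yet that doesn't clear the other two baths, and she is lengthening both. What would she gain? Even a minute in all three leaves tails faint, with markedly swollen heads. Five seconds in all three avoids visible swelling, but you can hardly see a tail.

To test her idea, she would split a sample among her version, Spermac and an unstained, unactivated phase-contrast mount, and measure about 30 heads and tails from each on coded images. Heads larger than the unstained ones would suggest swelling.

For her actual measurements, she should use Spermac, which shows both parts clearly. She fixes for 5 minutes in its own fixative and air-dries for 15 at 37 °C. Then she stains for a minute each in A, B and C, washes in tap water after each, and air-dries. Tell her to copy that whole sequence.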